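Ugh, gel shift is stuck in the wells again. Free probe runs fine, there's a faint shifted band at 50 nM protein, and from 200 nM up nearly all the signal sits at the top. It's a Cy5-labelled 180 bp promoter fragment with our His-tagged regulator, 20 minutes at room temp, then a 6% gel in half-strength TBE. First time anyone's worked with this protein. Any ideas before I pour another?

Most likely, extra protein is piling onto the probe nonspecifically and making complexes too large to enter the gel. The faint band at 50 nM is encouraging. I'd try these in order:

1. Add competitor before the probe, comparing 0.1, 0.5 and 1 µg poly(dI-dC) per 20 µL reaction. Keep the probe at 1 to 5 nM and titrate protein more finely between 10 and 200 nM.
2. In case the protein itself is aggregating, spin the stock at top speed for 10 minutes. Bind in 100 to 150 mM KCl, 5% glycerol, 0.1 mg/mL BSA, 0.05% Tween 20 and 1 mM fresh DTT.
3. Check the predicted pI, since a very basic protein can stall its complexes. Pour a 4 to 5% gel, flush the wells, pre-run for 30 minutes and run it cold.

On the next gel, compare competitor alone, the new buffer alone and both together at 200 nM protein to see which frees the signal. Use Orange G or no loading dye, as bromophenol blue and xylene cyanol can show up in the Cy5 channel.

If it still sticks, try overlapping 40 to 60 bp probes or a 0.8% agarose gel, then consider removing the His tag. Once you have a clean band, check that 100-fold excess unlabelled promoter competes it away while unrelated DNA does not.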